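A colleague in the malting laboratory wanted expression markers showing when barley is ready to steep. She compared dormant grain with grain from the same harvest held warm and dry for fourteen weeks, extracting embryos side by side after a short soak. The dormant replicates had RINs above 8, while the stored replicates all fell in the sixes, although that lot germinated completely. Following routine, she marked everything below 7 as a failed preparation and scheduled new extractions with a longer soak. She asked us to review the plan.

Keep the rejected extracts, and ask the sequencing facility to accept RINs near 6 with a single degradation-tolerant library protocol for both lots. Uniformly lower scores in stored grain, alongside intact controls and complete germination, point to the afterripening treatment itself. A few warm, dry months can take about two units off RIN without preventing germination.

New extractions will probably return the same values. A longer soak is also an unreliable remedy, because the gap can outlast days of imbibition. Bench troubleshooting would be warranted if the controls had dropped too, the replicates were erratic, or the scores were far below 6. The two-unit figure is not established across cereals, so her own paired extracts are the best guide for this barley.

The effort is better spent incubating both lots under conditions too cold for germination, which should provide another low-RIN group. If only one low-RIN group diverges in expression, degradation alone is a less likely explanation. She should avoid simply regressing out RIN, since it follows dormancy status, and remember that apparent readiness markers may reflect recovery from storage.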